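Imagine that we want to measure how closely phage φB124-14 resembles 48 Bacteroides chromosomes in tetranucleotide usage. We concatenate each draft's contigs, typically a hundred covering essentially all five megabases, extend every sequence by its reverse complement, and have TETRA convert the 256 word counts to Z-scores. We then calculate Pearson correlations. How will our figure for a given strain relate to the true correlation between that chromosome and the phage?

Joining contigs creates words that don't exist in the chromosome, so it is worth counting them. Each junction adds three artificial tetranucleotides, giving about 300 per strand from a hundred contigs, among five million real ones. That is roughly 0.006%. A typical word occurs about 20,000 times per strand, with chance variation on the order of a hundred, and the joins add about one occurrence. You would need vastly more fragmentation to move the Z-scores appreciably. Contig order matters only at those joins, and adding the reverse complement removes the effect of arbitrary orientation. With essentially the whole chromosome covered, small gaps and collapsed repeats should also have little influence.

The difference in genome length might seem more troubling, because Z-scores for a given compositional bias grow roughly with the square root of sequence length. The chromosome's scores will therefore be much larger than the phage's. Pearson correlation is unaffected by uniform scaling, however. The shorter phage does give a noisier picture of its long-term compositional tendencies, which would matter if you were estimating those. Here you are comparing the actual sequences, and the phage's counts are the same whether the chromosome is draft or finished.

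Your figure should therefore be essentially the same as the true correlation obtained from the finished chromosome and that phage, with no meaningful bias upward or downward. As a rough estimate, any discrepancy should lie around the third decimal place or beyond. You can use the concatenated drafts as planned and compare them directly with complete genomes.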